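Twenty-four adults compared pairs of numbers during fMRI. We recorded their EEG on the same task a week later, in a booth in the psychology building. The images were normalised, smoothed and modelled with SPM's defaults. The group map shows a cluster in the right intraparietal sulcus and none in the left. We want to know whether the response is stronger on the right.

Start from how a voxel gets tested. Write its intensity as Y = aS, where S is the unattenuated signal and a is the fraction retained. EEG equipment in the scanner, probably its cables, can push a below 1 locally. SPM keeps a voxel only if Y exceeds 80% of the global mean in every volume, and the group model requires this of everyone. One darkened participant can therefore leave cortex untested.

A participant's normalised, smoothed mean image M carries the same factor a, while the grand mean G carries roughly the group's average factor. Multiplying each smoothed volume by G / M thus replaces individual attenuation with average attenuation, scaling noise along with signal. This is worth trying when masks and mean images reveal dim, excluded cortex.

Here, however, EEG was recorded a week later in a booth. With no equipment on the head during scanning, a = 1 and there is no such attenuation to undo.

Proceed as usual. Extract each participant's mean contrast estimate from homologous, independently defined intraparietal regions and run a paired t-test, since a one-sided cluster does not itself establish a difference.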